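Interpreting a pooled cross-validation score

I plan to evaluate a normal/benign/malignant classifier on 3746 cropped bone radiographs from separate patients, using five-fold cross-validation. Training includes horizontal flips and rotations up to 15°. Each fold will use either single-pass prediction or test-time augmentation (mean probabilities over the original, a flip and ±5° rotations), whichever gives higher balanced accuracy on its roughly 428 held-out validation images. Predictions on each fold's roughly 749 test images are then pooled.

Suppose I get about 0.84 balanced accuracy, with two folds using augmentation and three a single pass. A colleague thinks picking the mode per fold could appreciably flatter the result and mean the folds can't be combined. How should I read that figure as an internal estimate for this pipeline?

Let's draw one fold as three boxes: roughly 2569 training images, 428 validation images and 749 test images. We can then ask what each step does besides its intended job. Training flips and rotations alter only the training images, and with one image per patient, no relative of a test image slips across. Test-time flips swap laterality, and the small rotations add slight blur and padded corners, but neither changes the diagnosis, and both lie within what the model saw in training. Averaging combines views of a single image without consulting its label.

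The mode choice does have a side effect. With only 428 validation images, we will sometimes pick the winner through noise, so the winning validation score is slightly optimistic. But that isn't the score we report. To flatter the test result, the choice would need information about the test images, and it has none. A noisy choice just means that we occasionally use the slightly worse mode. Even choosing on the test images would probably gain only around a point, as a rough estimate, because the two modes make such similar predictions.

Does pooling then mix incompatible things? Our five folds already have five different sets of weights. What they share is a procedure: train, choose the mode on validation data, then predict. Each patient receives one held-out prediction from that procedure. Averaging might soften the probabilities, which could matter a little for a pooled ROC curve, but balanced accuracy uses only the predicted classes. A split of two folds to three is what we would expect if the modes perform about equally.

So we can read 0.84 as a fair internal estimate for the whole pipeline, including its validation-based mode selection, and the folds can be combined. We should describe that rule when reporting the figure, which needs no discount for selection. It doesn't by itself show that test-time augmentation helps.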